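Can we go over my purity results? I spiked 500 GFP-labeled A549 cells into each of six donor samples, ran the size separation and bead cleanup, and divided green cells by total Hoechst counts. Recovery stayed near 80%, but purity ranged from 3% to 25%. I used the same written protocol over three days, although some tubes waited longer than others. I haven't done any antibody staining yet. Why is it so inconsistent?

Your likeliest problem is variable leukocyte carryover. With about 400 cells recovered, 25% purity means 1,200 background events and 3% means about 13,000. Waiting could explain that, because aging granulocytes activate, clump and get retained during size separation. Donor white counts and inconsistent bead mixing come next. Hoechst also counts bare nuclei, which can dominate the background because they lack the antigens your beads target.

Plot background counts against waiting time, then split one donor's blood and process duplicates immediately and after your longest delay. Stain for CD45 and CD66b, adding concanavalin A for bare nuclei (lectin-positive, antibody-negative, no cytoplasm in brightfield). If granulocytes or bare nuclei rise with delay, fix a processing window, ideally under four hours. If granulocytes dominate even when fresh, add CD66b beads, since their weaker CD45 makes depletion harder. If duplicates disagree, standardize bead resuspension and magnet time.

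Report residual leukocytes and bare nuclei per mL of blood too, since purity depends on your spike size.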